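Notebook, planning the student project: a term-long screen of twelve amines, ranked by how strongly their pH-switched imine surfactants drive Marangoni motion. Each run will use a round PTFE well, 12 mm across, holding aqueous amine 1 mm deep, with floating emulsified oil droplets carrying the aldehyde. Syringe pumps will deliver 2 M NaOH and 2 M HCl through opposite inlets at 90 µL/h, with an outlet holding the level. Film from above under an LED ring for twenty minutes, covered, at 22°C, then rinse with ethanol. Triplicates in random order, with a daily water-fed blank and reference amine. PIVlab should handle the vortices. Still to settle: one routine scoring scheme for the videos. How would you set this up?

A useful score must reflect surfactant-driven motion across amines that may produce quite different patterns. Signed velocity or vorticity would cancel between opposing vortices, while counting vortices would miss strong straight flows. Mean droplet speed avoids both problems. The droplets provide tracers for PIVlab, provided that ring reflections and empty regions are masked.

The harder question is what else moves them. The well holds roughly 113 µL, and each inlet adds 30 µL during a run. Direct pumping should give only slow bulk movement, which the water-fed blank captures. However, 2 M NaOH is roughly 8% denser than water and 2 M HCl roughly 3% denser. Both can sink and spread, driving surface return flows at a rough estimate of tenths of a millimetre per second. Neutralisation adds heat and salt gradients. Water feeds reproduce none of this, so an inactive amine could appear active. The reference amine tracks daily drift but cannot reveal that background.

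The shallow layer is another concern. Water wets PTFE poorly and naturally forms puddles roughly 4 mm thick, so a 1 mm layer may retract or rupture. Amines and their surfactants could alter wetting differently, making the geometry depend on the compound being ranked. A layer pinned at the wall may nevertheless hold, which is easy to check.

Evaporation should be minor over twenty covered minutes. Ethanol residue could drive surface flow, but ordinary drying removes it, and random ordering limits systematic carry-over.

Score every video by mean droplet speed over the same region and fixed time window, with two precautions. First, add a blank receiving the real acid and base with aldehyde-free droplets for each amine, and rank by speed above that background. Second, confirm beforehand that each solution keeps the floor covered, deepening all runs equally if necessary. Background convection is quite likely, although whether it would reorder the amines is uncertain.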